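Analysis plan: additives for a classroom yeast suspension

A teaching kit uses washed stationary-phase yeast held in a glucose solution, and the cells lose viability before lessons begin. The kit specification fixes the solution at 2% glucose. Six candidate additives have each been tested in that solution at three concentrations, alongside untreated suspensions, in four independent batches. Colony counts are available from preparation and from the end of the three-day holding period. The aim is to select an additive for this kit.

Rank the additives directly by the protection they give in 2% glucose. Testing lower glucose matters when the question is whether a compound can protect at all, since 2% can conceal rescue that is visible at the lowest fully lethal dose. Here the specification fixes the concentration, so an additive that fails at 2% has truly failed for the intended use.

For each suspension, we will calculate survival as final colony-forming units divided by initial colony-forming units. Within each batch, protection will be log10(survival with additive / survival without additive). We will average the four batch values for each additive and concentration, and report 95% confidence intervals adjusted for the multiple comparisons. Plates without colonies will be recorded as below the detection limit, and estimates that depend on them will be given as bounds.

The best formulation will be confirmed in a fresh batch over the full holding period. Unsuccessful candidates will be described as showing no detectable protection in 2% glucose under kit conditions. No additional glucose concentrations are needed.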